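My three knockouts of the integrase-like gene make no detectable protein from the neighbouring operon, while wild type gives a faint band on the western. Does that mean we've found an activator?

Not yet. My first bet is that the gene encodes a recombinase that flips the operon's promoter, and your knockouts are locked off. The faint wild-type band would then come from a minority of cells in the on orientation. If most cells start off, three off knockouts are just what you'd expect.

Look for inverted repeats upstream of the operon, then run a PCR for each orientation, pairing an outside primer with one inside the repeats. Both orientations in wild type and only off in the knockouts would strongly support this. Next, put the gene back at another site or on a plasmid.

- If it's a recombinase, flipping should resume, while a catalytic mutant should fail to restore it. The decisive test is a knockout locked on, which should give a strong band without the gene. Further knockouts would mostly be off too, so complement one with a replicating plasmid, check by PCR that on is well represented, then passage without antibiotic and type clones that have lost the plasmid. If none is on, install that orientation by allelic exchange.
- If the deletion removed the operon's promoter or had a polar effect, complementation won't help. Sequence the junction and remake a smaller, markerless deletion.
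- If it's a true activator, complementation should restore expression without any DNA rearrangement, and you can then test promoter binding.

A faint band can also vanish with a small loading difference, so repeat the western with a total protein stain and a wild-type dilution series, and check the transcript by RT-qPCR.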